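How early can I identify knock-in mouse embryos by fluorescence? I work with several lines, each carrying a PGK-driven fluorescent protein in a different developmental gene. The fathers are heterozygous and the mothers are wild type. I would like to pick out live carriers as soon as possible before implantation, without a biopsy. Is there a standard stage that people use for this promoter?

No single stage is reliable, because onset can depend on the gene the cassette sits in. A PGK reporter can show up around the 8-cell stage in Pou5f1, whereas one in Sox2 stays faint until the blastocyst, matching each gene's strong zygotic expression. Treating PGK as always on overpredicts positives at late loci. Treating it as always silent before blastocysts wastes your chance at early ones.

For each line, consult a stage-resolved expression dataset and find when the embryo's own transcription becomes strong. Ignore RNA inherited from the egg and trace expression. That stage is your first guess.

Your expected glowing fraction is transmission probability times the fraction of carriers detectable. With your crosses, it should climb from about zero to about half as the host gene turns on.

Next, track embryos in separate drops alongside noncarriers, genotype them, and adopt the first stage that separates the genotypes cleanly. Don't skip this check, since the pattern is known from just two loci and fluorophore differences may contribute. If well under half glow, suspect carriers among your negatives.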